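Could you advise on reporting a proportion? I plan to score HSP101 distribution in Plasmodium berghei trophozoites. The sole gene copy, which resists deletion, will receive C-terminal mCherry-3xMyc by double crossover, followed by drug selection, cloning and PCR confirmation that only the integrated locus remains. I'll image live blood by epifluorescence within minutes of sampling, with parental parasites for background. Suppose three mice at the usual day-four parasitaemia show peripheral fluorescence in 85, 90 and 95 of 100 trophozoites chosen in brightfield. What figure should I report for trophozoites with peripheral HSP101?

Each parasite in this clone depends entirely on tagged HSP101 to export proteins across its vacuolar membrane. A bulky tag could impair that job, but the gene resists deletion and no untagged copy remains. A seriously defective or misplaced fusion would therefore prevent recovery of the clone or slow its growth. Reaching the usual day-four parasitaemia after several cycles makes a defect large enough to alter the distribution unlikely.

After sampling, the parasite experiences a few minutes of cooling and altered gas tension. This may slow export, but is unlikely to relocate an established vacuolar pool. That pool has been present since around invasion, giving mCherry hours to mature. Choosing trophozoites in brightfield avoids favouring fluorescent cells, and parental parasites establish the background.

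The figure to report is 90% of trophozoites with peripheral HSP101–mCherry fluorescence, as the mean of three mice (standard deviation 5 percentage points, range 85–95%, 100 cells per mouse, 270 of 300 overall). The remaining 10% should be described as lacking detectable peripheral signal, which does not necessarily mean that they lack HSP101.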